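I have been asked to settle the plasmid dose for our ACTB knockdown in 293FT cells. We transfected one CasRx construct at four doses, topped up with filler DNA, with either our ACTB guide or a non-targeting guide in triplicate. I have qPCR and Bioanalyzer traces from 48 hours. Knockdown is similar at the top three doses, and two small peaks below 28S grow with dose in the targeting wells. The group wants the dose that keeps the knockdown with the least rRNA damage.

Can I take these peaks at face value? They mislead when different Cas13d orthologs are compared, possibly because the enzymes prefer different bystander RNAs. DjCas13d can spare 28S while disturbing many transcripts, so choosing between it and a CasRx derivative would call for measuring loss of an untargeted reporter.

Every well here contains CasRx, with the same targeting spacer or its control, in the same cell line. Whatever preference the enzyme has for rRNA is shared across the series, and rRNA damage is what I was asked about. The traces answer that directly.

I will integrate the two peaks, divide their combined area by that of the fragments plus intact 28S, and subtract the mean non-targeting value at the same dose. I will use these areas because the integrity number can miss small fragments. Then I will plot the fraction beside knockdown, showing all replicates.

The lowest dose that retains full knockdown appears to be the second of the four. If the replicates agree, I will recommend it.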